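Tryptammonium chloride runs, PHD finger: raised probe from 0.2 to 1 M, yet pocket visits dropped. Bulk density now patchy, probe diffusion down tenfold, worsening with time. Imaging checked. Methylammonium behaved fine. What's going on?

Your tryptammonium is almost certainly aggregating. Patchy density and a tenfold slowdown that worsens with time point to growing clusters, which leave fewer free probes to reach the pocket. Even charged aromatic probes can π-stack near 1 M. Indole rings associate while chloride screens the charge repulsion, and methylammonium has no ring to do this.

There are three contributors worth considering, likeliest first.

1. The concentration is too high for this probe model, as fixed-charge force fields can exaggerate aromatic association. Return to 0.2 M, or 0.1 M if those runs also show clusters, and recover sampling with more replicas.
2. Excessive ammonium and chloride pairing may be helping clusters grow. If chloride sits in persistent direct contact throughout them, use an NBFIX correction suited to your force field, and drop any extra salt.
3. The protein may be seeding a cluster that blocks the pocket. If growth always starts on the same surface patch, dilute further and start probes away from the protein.

The quickest way to separate these is to run protein-free boxes at 0.1, 0.2, 0.5 and 1 M for about 50 ns, or as long as the patchiness took to appear. Track the largest cluster and monomer fraction using a 4.5 Å heavy-atom cutoff, along with the nitrogen to chloride radial distribution function. Clustering without protein implicates the solution itself. Use the highest concentration at which clusters stay small and transient and diffusion is steady.

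If you need 1 M, add a repulsive potential between uncharged virtual sites at the ring centres, as SILCS does for hydrophobic probes. Start with Lennard-Jones Rmin = 12 Å (Rmin/2 = 6 Å in Amber files) and ε = 0.0001 kcal/mol, and zero the sites' terms with all other atom types, for example with ParmEd's changeLJPair. This leaves probe interactions with the protein unchanged, although it suppresses stacked pairs in pockets. The values may need tuning for indole, so confirm that the ring-centre radial distribution function loses its stacking peak at 3.5 to 6 Å and levels off near one. Alternatively, map with methylammonium and dilute indole separately.

Don't derive occupancies or free energies from the current 1 M runs, because their bulk reference is drifting. Before reusing any protein coordinates, check both zinc sites, since chloride can intrude on nonbonded zinc models at this concentration.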